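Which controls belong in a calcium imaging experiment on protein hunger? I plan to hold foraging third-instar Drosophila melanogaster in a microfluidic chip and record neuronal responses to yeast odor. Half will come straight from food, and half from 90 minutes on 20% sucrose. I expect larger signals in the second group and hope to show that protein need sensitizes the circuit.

The main one is a group that gets water back without protein. Your pretreatment makes larvae drink around twice as much as usual, so the two groups will differ in thirst as well as nutrition. Water alone restores their unstimulated crawling to about normal within 15 minutes. You cannot assume the same for odor responses or neural activity, so test it on your own signal.

Before loading the chip, share one pretreated batch between water and fresh 20% sucrose for 15 minutes. Image both alongside fed animals, matching rinses, transfers and mounting time. Keep contact with liquid during loading short and consistent, as a precaution against rehydration. Use siblings to measure water and yeast consumption separately, with 15 minutes on dye for each.

Signals that normalize only after water point toward water balance or sugar load, whereas normalization in both groups points toward handling or time. Signals that stay high in both make protein refeeding the next experiment.

Add these groups to your first imaging session, and hold off on crediting protein need until you have compared them.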